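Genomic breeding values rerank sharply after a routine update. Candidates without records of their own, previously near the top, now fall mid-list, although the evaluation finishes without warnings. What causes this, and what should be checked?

The likeliest cause is a mismatch in the updated genotypes or IDs. Candidates without records depend entirely on relationships, so they suffer most, and the equations solve happily with wrong inputs.

First check that the fallen candidates' genotypes were used and still match their IDs after renumbering. In single-step, a dropped genotype leaves the candidate at parent average. Next compare marker order, allele coding and imputation between runs. The same individual's genotypes should be nearly identical, and flipped alleles show up as frequencies changing from p to 1 minus p. Rebuild any faulty merge by ID against one allele reference.

If those pass, look for changes in pedigree, unknown parent groups, variance components or the scaling of genomic to pedigree relationships, and restore anything altered accidentally. The movement may also be real, particularly if it is confined to families with many new records. A base change alone cannot alter ranks.

The quickest way to separate these is to plot old against new values, coloured by genotyping batch and family. Batch patterns suggest processing, while family patterns suggest pedigree or new information. If that is unclear, reproduce the old run, then swap in the new genotypes, pedigree and phenotypes one at a time. Keep using the previous ranking until the change is explained.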